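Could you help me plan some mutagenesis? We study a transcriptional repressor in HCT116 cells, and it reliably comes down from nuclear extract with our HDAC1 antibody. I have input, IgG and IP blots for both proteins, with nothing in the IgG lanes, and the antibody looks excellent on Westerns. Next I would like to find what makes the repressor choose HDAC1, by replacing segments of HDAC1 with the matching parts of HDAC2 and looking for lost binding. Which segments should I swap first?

A repressor band like yours arises whenever the antibody captures something that carries the repressor. That could be HDAC1, but it could also be HDAC2, since an antibody that separates denatured paralogs may bind both when they are folded. Your IgG lanes would be blank either way. If HDAC2 also associates with the repressor, you could spend months on swaps seeking a preference that does not exist, so establish the preference first.

1. Compare the antibody's target region across HDAC1 and its relatives. Obtain selective detection antibodies for HDAC2 and any other plausible cross-reactor.
2. Blot input, IgG and IP for the repressor, HDAC1 and HDAC2, using duplicate membranes if the bands overlap. Do this however faint HDAC2 is in the input, because the beads concentrate it.
3. Above all, repeat the pulldown under identical conditions in HDAC1-knockout extract. These paralogs share complexes, so HDAC2 in a wild-type pulldown could simply be accompanying HDAC1. Residual bait makes siRNA less decisive.
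4. Run both inputs side by side. HDAC2 often rises when HDAC1 is lost, which could make cross-capture look worse than it normally is.
5. Read the knockout lanes. If HDAC2 and the repressor are in the input but gone from the IP, recovery depends on HDAC1. If both persist above IgG, the antibody cross-reacts and the paralog is unresolved, although HDAC1 may still be a partner.
6. Resolve any ambiguity with another antibody validated by knockout IP, or with separate pulldowns of each tagged paralog at comparable expression. I would do the tagged comparison regardless, because your swaps require HDAC2 to associate poorly. As a further check, precipitate the repressor and blot for both paralogs.

There is little evidence on how common cross-capture is, so your antibody may well pass. These controls will not show whether binding is direct. Choose segments only once HDAC1 clearly recovers more repressor than HDAC2 does.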